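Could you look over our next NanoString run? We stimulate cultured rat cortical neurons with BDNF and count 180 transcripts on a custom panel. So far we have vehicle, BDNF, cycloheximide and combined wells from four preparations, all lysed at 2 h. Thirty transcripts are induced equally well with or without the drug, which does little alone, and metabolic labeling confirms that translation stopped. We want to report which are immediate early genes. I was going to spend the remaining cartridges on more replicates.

The customary move is to call anything that survives cycloheximide immediate early, but survival at 2 h can conceal substantial inhibition an hour before. The drug activates stress kinases and blocks production of feedback repressors, which probably lets a weakened response keep building until it matches the normal one. Your labeling and drug-only controls cannot exclude this, and neither would more replicates. Spend the cartridges on earlier lysates.

1. Profile BDNF alone against vehicle at 0.5, 1, 2 and 4 h, and record when each transcript first rises. Don't classify by speed, since second phase RNAs can appear within an hour and some immediate early ones take two.
2. Repeat vehicle (U), BDNF (S), drug (C) and combined (B) wells at onset and later, probably 1 and 2 h. This is the step to protect in your budget. Start with 20 μM cycloheximide 10 minutes before BDNF, giving C the same total exposure.
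3. Wherever BDNF induction is significant, use normalized, unlogged counts to obtain inhibition as 1 − (B − U)/(S − U).
4. Recalculate as 1 − (B − C)/(S − U), which treats the drug's own effect as additive. Mark transcripts that switch class.
5. Assign immediate early status when inhibition remains under 20% from onset, superinduction included. Assign probable second phase for early inhibition of 20–80%, whatever happens later. Reserve clear second phase for more than 80% with no drug-only effect.
6. Graph the four conditions against time, watching for B to trail S and then close the gap. Immediate early RNAs often overshoot by 2 h, so your thirty merely equal responses deserve particular attention.

The thresholds are conventions, and the evidence for catch-up comes from grouped transcripts in one cell type with one stimulus. Your graphs will show whether neurons behave similarly. Until then, describe the thirty as resistant at 2 h with their class unresolved.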